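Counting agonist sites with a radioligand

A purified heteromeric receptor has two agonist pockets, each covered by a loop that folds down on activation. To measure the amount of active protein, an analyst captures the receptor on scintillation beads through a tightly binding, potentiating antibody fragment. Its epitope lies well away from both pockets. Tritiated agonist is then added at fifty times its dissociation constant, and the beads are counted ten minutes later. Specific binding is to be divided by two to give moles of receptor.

Dividing by two assumes that both pockets were accessible when the label arrived. A potentiator favors the agonist-bound shape, however, and may shut an empty pocket from a distant epitope. If one site is shut during capture, the calculation could miss about half of the receptor.

First list every subunit the fragment touches, however slightly, and identify the pocket whose lid each carries. Predict that those pockets may stay empty while any uncontacted pocket fills.

Then prepare matched samples. Incubate one with radioligand before capture and the other after capture, keeping concentrations and time in radioligand equal. Subtract nonspecific binding, normalize to captured protein, and divide the capture-first signal by the agonist-first signal. A ratio near one half suggests that one site was excluded, although counts cannot identify which. Use the agonist-first value to calculate the amount of receptor.

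This effect rests on limited structural evidence, so test it in each assay. It is less likely when the fragment dissociates rapidly or binding reaches equilibrium, and a deficit that shrinks with longer incubation supports a kinetic cause.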